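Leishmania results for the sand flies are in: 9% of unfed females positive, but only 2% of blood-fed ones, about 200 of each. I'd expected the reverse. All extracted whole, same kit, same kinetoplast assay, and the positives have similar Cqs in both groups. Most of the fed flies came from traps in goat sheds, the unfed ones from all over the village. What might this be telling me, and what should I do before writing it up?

My best bet is that you're seeing a difference between trapping sites, since feeding status and location are tangled together. The gap itself, roughly 18 positives against 4, is unlikely to be chance if the flies are independent samples. I'd consider these explanations, in order:

1. The sheds sample a different population. Goats aren't considered important reservoirs, so flies feeding there may rarely meet an infected host, while those elsewhere feed on dogs, rodents or people. The species mix may differ too. Compare fed and unfed flies within the same sites and species.

2. Unfed doesn't mean never fed. That group includes older females that have digested a meal, laid eggs and kept the infection, whereas many engorged flies may be on their first meal. Parity dissections on fresh catches would help test this.

3. Blood is inhibiting the PCR. Similar Cqs don't rule this out. Four positives are thin evidence, weak ones could have vanished altogether, and inhibition can make some extracts fail completely while the rest amplify normally. That pattern isn't consistent between labs and may not apply to sand flies, so check your own extracts. Spike about 40 negatives from each group with the same small amount of Leishmania DNA, alongside spiked water, at your usual template volume and a smaller one. Count outright failures as well as comparing Cqs. If any fail or run more than a cycle or two late, use less template, clean them up or dilute 1:10. Once every spike amplifies normally, retest the negatives that way, in duplicate to offset the lost sensitivity.

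Start by tabulating positives by trap, night, species and extraction batch, which costs nothing. One or two hot traps could explain the whole gap, while clustering by batch would make me check the blanks for contamination. Then run the spike test, plus a sand fly gene to confirm that extraction worked equally well.

For the paper, confirm positives by sequencing a second target such as ITS1, since kinetoplast assays can detect other species, including lizard parasites. Report exact confidence intervals and account for clustering by trap. If too few sites yielded both groups, trap for both at the same sites or state that location and feeding can't be separated. Describe the results as DNA detection, which alone doesn't establish transmissible infection.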